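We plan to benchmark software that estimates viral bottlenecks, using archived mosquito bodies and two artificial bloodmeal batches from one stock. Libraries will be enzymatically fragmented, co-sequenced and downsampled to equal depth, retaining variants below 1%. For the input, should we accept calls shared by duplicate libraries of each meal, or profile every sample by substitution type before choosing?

Deeper libraries yielding more variants would be most people's concern, but your downsampling covers it.

The harder issue is that your reference consists of faint signals drawn from a vast unremarkable background. Small mistakes accumulate there, and systematic ones recur on repetition. Repeated animal surveys likewise overcount occupied plots when calls from outside are placed inside.

Your duplicates could agree on phantom input variants, making bottlenecks look too tight and skewing the benchmark.

Choose the second approach. An entire bloodmeal batch can carry excess rare G>U calls, probably from oxidation in blood, even when nothing is acoustically sheared. How widely this happens is uncertain, so compare all twelve substitution types across your meals and bodies, counting G>U separately from C>A. If a meal alone shows scattered extra G>U, give the software the unaffected batch or the sequenced stock as its input.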